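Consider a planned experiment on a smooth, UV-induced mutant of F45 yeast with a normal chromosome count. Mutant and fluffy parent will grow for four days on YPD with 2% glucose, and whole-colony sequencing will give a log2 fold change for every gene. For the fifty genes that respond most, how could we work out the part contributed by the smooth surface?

Each measurement combines the result of looking smooth with everything else a mutation does. As a rough additive model, write a gene's log2 change as

M = S + m,

where S belongs to visible smoothness and m is the remainder. Smooth deletion strains grown in the same batch have remainders too:

F = S + f for flo11Δ, and C = S + c for cis3Δ.

Taking F as S assumes that f is negligible. If both remainders were negligible, F would equal C. In F45, however, flo11Δ changes expression much more than cis3Δ, so smoothness is not sufficient to produce F. Subtracting F would remove too much.

Since cis3Δ becomes smooth with little disturbance, the better working approximation is S ≈ C, giving m ≈ M − C. Genes with similar M, F and C are candidate smoothness effects.

The algebra cannot identify f. It might reflect Flo11 feedback or altered cell packing, and packing would mean C could understate internal architecture's effect. Sequence two independent isolates of each deletion, and use C for visible smoothness.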